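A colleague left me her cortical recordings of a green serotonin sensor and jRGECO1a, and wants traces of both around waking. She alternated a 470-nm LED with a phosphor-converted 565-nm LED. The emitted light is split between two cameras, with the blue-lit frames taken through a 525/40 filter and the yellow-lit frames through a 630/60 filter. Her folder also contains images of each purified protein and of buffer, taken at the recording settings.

That 565-nm LED makes me pause, since its violet peak near 425 nm can get through an excitation bandpass and excite a green sensor. It becomes a problem when a multiband emission filter lets the resulting green light into the red frames. Here those frames come through a 630/60 filter, which passes only red and rejects the green band. There is no reason to add a longpass or record again.

I can process these normally. Blue light will still excite jRGECO1a, but the 525/40 filter rejects its red emission, so I expect little crosstalk in that direction either. Her protein images give me the routine check: after subtracting buffer, the slope of the red protein's blue-lit against yellow-lit intensity is C(red). Provided C(red) × F565 is small beside the green signal, I will skip subtraction, which would mostly add noise.

Then I will compute ΔF/F = (F − F0)/F0 for each channel, with F0 as its baseline, and align the traces to waking. As always in widefield imaging, I still have to allow for hemoglobin absorption.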